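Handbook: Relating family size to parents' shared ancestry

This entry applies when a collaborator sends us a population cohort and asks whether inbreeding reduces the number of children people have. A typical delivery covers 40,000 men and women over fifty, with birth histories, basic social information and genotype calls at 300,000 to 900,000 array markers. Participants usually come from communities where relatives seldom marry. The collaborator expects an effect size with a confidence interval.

1. Choose F_ROH, the share of the genome in long homozygous runs. This decision matters most. The damaging recessives seem to be largely rare and absent from arrays, but a stretch inherited twice from one ancestor makes them homozygous anyway. F_UNI needs no tuning, yet it mixes that signal with chance matches at common SNPs, giving β_UNI ≈ β_ROH × var(F_ROH)/var(F_UNI). With triple the variance, you would recover about a third of the effect. The loss is greatest in outbred cohorts, however large.

2. Start from unimputed, unpruned autosomal calls, split by ancestry and array, because run detection depends on marker spacing and frequency. Require at least 250,000 array markers. Discard SNPs with minor allele frequency below 5%, then SNPs and participants with over 3% missing calls.

3. Find runs in PLINK using `--homozyg --homozyg-window-snp 50 --homozyg-snp 50 --homozyg-kb 1500 --homozyg-gap 1000 --homozyg-density 50 --homozyg-window-missing 5 --homozyg-window-het 1`. The 1.5 Mb minimum screens out most chance stretches. Other species, sequencing and imputed data need their own validation.

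4. Divide total kilobases by 3,000,000 to obtain a genome fraction.

5. Regress number of children on that fraction, age, sex and ten or more principal components, which account for population structure. Scale the slope by 0.0625 to describe first cousins' offspring. Warn collaborators that precision may be poor, since the slope's standard error is about residual SD/(√N × SD(F_ROH)).

6. Verify the choice, because experience elsewhere is mixed and F_UNI may win with common causal alleles. Compute it with `--ibc`, test the prediction in step 1, and fit both together. Most of the effect should stay with F_ROH.

7. Fit 1.5–5 Mb runs, longer runs and background homozygosity (`--het` coefficient minus F_ROH) simultaneously. Rare recessives predict matching run slopes and little background effect, whereas marriage customs may affect only the longer class.

8. Plot binned means to check linearity. Probe confounding by adding religiosity and education, remembering that education may be a consequence. Given very many siblings, compare within families to remove shared background.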